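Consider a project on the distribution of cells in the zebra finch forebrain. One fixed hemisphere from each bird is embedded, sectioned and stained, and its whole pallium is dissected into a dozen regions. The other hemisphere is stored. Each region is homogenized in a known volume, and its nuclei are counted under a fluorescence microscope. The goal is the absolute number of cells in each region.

A region containing N cells yields a count c = rN, where r is the fraction surviving sectioning and dissection. Repeated aliquots refine c but cannot reveal r. If all regions share r, their counts sum to S = rT, where T is the true total. Assuming symmetry, counting the opposite pallium whole, with identical boundaries, supplies T. Hence N = c × T/S, calculated for each bird before averaging. Plain summation assumes r = 1, yet in finely dissected mouse cortex it can be roughly 0.7 without visible loss. Finch tissue requires its own measurement.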